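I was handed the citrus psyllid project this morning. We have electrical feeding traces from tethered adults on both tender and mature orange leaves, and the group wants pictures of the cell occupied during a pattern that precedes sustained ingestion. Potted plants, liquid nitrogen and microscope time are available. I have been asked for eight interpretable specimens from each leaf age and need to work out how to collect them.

The trace tells me when something happened, but I need the embedded stylets to tell me where. If I douse the psyllid directly to freeze it quickly, I risk dislodging it and uprooting that marker.

I will therefore put the leaf between the nitrogen and the insect. With blade and tether fixed to one swivelling support, I can turn the settled psyllid underneath, verify its signal, and pour from above during the pattern. Powdered dry ice follows instantly. The leaf then spends at least two days in 95% ethanol at −78.5 °C and one at −20 °C before slow warming and dissection. I will search it even if the body is gone.

With aphids, this leaves stylets in place in roughly one of every two or three attempts. My starting estimate is thus 16 to 24 freezes per age, with more for spoiled dissections.

Thickness worries me. The approach rests on unquantified experience with small aphids on thin melon leaves, and mature citrus may freeze through too slowly. Before committing, I will compare both pouring directions for retained stylets and intact cells at each age.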